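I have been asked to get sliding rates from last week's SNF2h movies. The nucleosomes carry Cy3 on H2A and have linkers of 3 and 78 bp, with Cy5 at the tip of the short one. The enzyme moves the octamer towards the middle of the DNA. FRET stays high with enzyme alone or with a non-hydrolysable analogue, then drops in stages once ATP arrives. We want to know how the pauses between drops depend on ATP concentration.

The main job is to time each pause correctly. I will cut traces at bleaching, remove blinks, keep one octamer labelling class and fit the plateaus. For each ATP concentration, I will take the reciprocal of the mean pause duration as the rate of leaving that pause, provided the durations look exponential.

Could the label be creating these pauses? That worry belongs to constructs where an entry-side dye is pulled into the tightly wrapped core. There it may snag and let the DNA slip back, and I would compare labelled and unlabelled nucleosomes on a sliding gel first. Evidence for that effect is limited and differs between labs, so anyone with such a construct should run the gel themselves.

Our Cy5 is on the short linker, though. Centring lengthens that linker, so the dye travels away from the core. Binding does not explain the drops either, because the signal holds steady until ATP is supplied. I can read them as translocation and go ahead with plotting rate against ATP concentration.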